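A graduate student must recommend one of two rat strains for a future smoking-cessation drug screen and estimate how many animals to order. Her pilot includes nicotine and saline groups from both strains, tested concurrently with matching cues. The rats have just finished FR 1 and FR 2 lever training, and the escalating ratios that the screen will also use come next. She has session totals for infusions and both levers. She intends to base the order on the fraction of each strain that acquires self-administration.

**1. Why could ordering from the FR 2 pass rate mislead her?**

Rats with substantial intake may develop a lever preference only during escalation. Calling them failures understates the slower strain's yield, so she might reject it or order too many.

**2. How should she determine the yield?**

She should score rolling three-session means. Intake must exceed the same strain's upper 95% saline confidence limit for those sessions, mean + t × SD/√n (n controls, n − 1 degrees of freedom), since a fixed number ignores drug-free responding. Discrimination requires at least two active presses per inactive press. After excluding catheter failures, she escalates every rat passing intake. Those first discriminating within a preselected escalation window count as late acquirers, with no new intake test because consumption drops with price. Yield is early plus late acquirers, divided by all patent nicotine rats.

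**3. How many should she order?**

She divides the acquirers needed by that yield, then allows for catheter loss. Late acquisition is not well studied, so she should calculate the order with and without it, and score saline rats for false positives.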